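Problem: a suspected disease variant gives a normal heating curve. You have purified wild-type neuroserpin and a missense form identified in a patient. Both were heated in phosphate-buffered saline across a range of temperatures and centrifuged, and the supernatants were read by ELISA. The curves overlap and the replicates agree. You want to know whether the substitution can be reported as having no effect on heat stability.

This may be a false negative. Cells are packed with macromolecules that favour self-association, so a weakness can stay hidden in saline. Rerun both proteins at 250 μg/ml, each with and without 30% Ficoll as a crowder. Heat all four series together for two hours, chill, spin and assay. Normalise each to its own 4°C control and fit the midpoint, T50. Calculate variant minus wild-type T50 in each medium, with confidence intervals. A reliably more negative gap in Ficoll reveals a defect that saline understated.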